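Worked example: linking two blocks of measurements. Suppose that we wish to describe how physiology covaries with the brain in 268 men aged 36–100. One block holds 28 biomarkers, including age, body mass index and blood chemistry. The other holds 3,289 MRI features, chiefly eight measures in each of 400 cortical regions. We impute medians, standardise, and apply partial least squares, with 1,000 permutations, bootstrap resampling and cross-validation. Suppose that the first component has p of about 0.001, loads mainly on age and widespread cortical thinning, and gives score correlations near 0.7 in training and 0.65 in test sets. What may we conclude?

We have about twelve brain features per man, so let's ask whether noise could build this component. With 268 men, each chance correlation is roughly 1/√268, or 0.06. Squared and summed over 3,289 features, that gives about 12 units of noise against any one biomarker. Now suppose, as a rough illustration, that a thousand features correlate with age at 0.4, which is reasonable across six decades. That gives 160 units of signal, over ten times the noise. Neighbouring regions are correlated, so the noise is lumpier than this suggests, but a broad ageing effect should still dominate.

We can check that against the results. An artefact of dimensionality could fit the training data well, but its test correlation would collapse towards zero. Ours falls only from 0.70 to 0.65. The permutations also face the same high dimensionality, and p of about 0.001 means that essentially none matched the real data. That is the floor for 1,000 shuffles, so it says little about effect size.

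Could preprocessing have leaked information into the test sets? Medians and scales should be estimated within training folds, but each man shifts them very little, and they use no information about the relationship between blocks. They could not plausibly manufacture 0.65.

We may therefore conclude that there is a robust, dominant axis linking older age and its accompanying physiology with widespread thinner cortex, and that it generalises to similar men, with the two scores sharing roughly 40% of their variance in held-out data. The broad pattern is trustworthy, while individual regional loadings need their bootstrap intervals. Because age is in the biomarker block and the data are cross-sectional, this describes age-related covariation. It does not establish that blood chemistry affects the brain independently of age, or how quickly any individual's cortex thins.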